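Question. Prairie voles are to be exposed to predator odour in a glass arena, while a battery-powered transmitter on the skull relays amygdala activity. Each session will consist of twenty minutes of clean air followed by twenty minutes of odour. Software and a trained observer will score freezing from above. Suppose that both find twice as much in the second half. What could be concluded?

Model answer. The design infers an internal state from immobility, while requiring the subject to support a piece of equipment. Wherever the effort of carrying can bring an animal to a halt, one outward sign has two possible sources. Two scoring methods that rely on that sign can agree and both be wrong.

Here odour always comes after twenty minutes of wearing the transmitter. Voles that increasingly rested their heads would seem increasingly frightened, exaggerating the odour's effect or creating one. The result would establish only that they moved less.

The concern comes from mice, in which even adult males can prop a wireless headstage on the floor or wall, nose down or head tilted, so that freezing cannot be scored. Weight is the likely explanation, but evidence is sparse, and voles would need checking. Before the experiment, habituated voles should be filmed from the side for forty minutes in clean air, with and without transmitters. A tolerable device should leave head carriage, locomotion and immobility unchanged. If it doesn't, it should be lightened and tested again. If ambiguity persists, freezing should be measured in separate, unequipped voles, and the recordings aligned to odour onset.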